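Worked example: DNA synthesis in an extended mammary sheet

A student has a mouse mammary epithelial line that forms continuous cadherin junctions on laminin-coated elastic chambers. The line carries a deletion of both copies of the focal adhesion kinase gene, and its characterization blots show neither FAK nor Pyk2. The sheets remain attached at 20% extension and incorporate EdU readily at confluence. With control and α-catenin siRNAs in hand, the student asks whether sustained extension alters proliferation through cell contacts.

The ordinary comparison of extended and resting sheets suits this problem. Extra precautions are needed when pulling on the substrate switches on FAK, which encourages division and can conceal a junctional brake. Scarce focal adhesions would not dismiss that possibility, but absence of the protein does. These cells lack both FAK and its close relative, so a FAK inhibitor would contribute only off-target effects.

Begin by transfecting cells with either control or α-catenin siRNA, reserving some of each to verify depletion. Plate at confluent density and allow about 40 hours in medium containing normal calcium. Each siRNA needs one chamber to be extended and a companion left at rest.

Apply 20% uniaxial extension, and photograph a few cells before and after to confirm that they deform with the membrane. Six hours later, add EdU to 10 µM in all chambers and continue for two hours without releasing the load. Fix the cultures, develop the label, and counterstain the nuclei. Score equivalent regions without knowing their treatment.

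Next, divide the labeled fraction in each extended chamber by that in its resting companion to obtain R. Repeat the whole procedure on at least four separate occasions, and compare log R between the siRNAs, pairing values by occasion.

Read the outcome at face value. In control cells, R below one means that extension suppresses DNA synthesis, while R above one means that it stimulates it. Loss of either response after α-catenin depletion points to adherens junctions. A precisely estimated R near one indicates little net effect at this strain and duration.

Reports on junctional loading are mixed, and behavior in one epithelium may not carry over to another. Check that the direction repeats across your own preparations before drawing a conclusion.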